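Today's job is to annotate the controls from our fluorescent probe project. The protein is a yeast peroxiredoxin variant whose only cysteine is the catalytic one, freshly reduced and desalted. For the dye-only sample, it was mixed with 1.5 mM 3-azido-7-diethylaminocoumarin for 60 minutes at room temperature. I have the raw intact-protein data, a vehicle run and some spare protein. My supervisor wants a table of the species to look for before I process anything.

A quick table would say "parent only, no click partners" and miss up to two products. This heteroaryl azide can react directly with the catalytic thiol, expelling nitrogen and forming a sulfenamide.

Relative to reduced protein, I need three rows. Unmodified protein sits at 0 Da, though it may not dominate. The sulfenamide sits at 258.28 − 28.01 = +230.27 Da. Sulfur loss sits at −32.06 Da, which I must distinguish from dehydroalanine at −34.08 Da. My window has to extend below the parent. I do not expect an azide-retaining adduct at +256 Da.

Both new peaks should be absent from the vehicle run, and also from spare protein that I thiol-block before adding dye. I will then reacquire with a gentler source. If the −32 Da signal shrinks while the adduct grows, fragmentation is likely, and the adduct alone understates modification.

These assignments rest on one protein and one azide, so abundance needs a time course. I will also suggest the aminocoumarin as our dye-only control, since our finished triazole probe has no azide.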